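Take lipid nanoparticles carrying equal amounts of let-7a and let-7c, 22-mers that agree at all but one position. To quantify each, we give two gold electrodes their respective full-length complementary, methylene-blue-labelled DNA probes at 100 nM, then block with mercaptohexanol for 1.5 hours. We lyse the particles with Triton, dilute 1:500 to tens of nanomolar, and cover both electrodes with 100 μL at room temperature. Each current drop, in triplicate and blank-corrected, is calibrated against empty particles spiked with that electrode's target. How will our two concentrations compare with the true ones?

We first need to ask whether each probe can reject the other microRNA. An unrelated sequence would pair poorly, and mercaptohexanol limits its adsorption to gold. Here, however, the wrong microRNA matches 21 of 22 positions, and the difference lies near one end, where it costs little stability. In ordinary hybridisation buffer, we would expect that mismatch to lower the melting temperature by only a few degrees to roughly ten, leaving the duplex stable well above room temperature. At tens of nanomolar, both microRNAs will therefore bind both probes and reduce the methylene blue current.

Our controls do not remove this contribution. The blanks contain no microRNA, and each standard contains only the intended target, so we assign the entire current drop from the mixture to one species. Triplicates simply reproduce that bias. The two readings may even agree well, falsely reassuring us because we loaded equal amounts.

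To separate them, we would need shorter probes centred on the differing base, or more stringent hybridisation, checked against each microRNA alone and against known mixtures. Variant-specific RT-qPCR is another option.

As the assay stands, both concentrations will come out too high. Each electrode will report something close to the combined let-7a and let-7c concentration, approaching roughly twice the true value.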